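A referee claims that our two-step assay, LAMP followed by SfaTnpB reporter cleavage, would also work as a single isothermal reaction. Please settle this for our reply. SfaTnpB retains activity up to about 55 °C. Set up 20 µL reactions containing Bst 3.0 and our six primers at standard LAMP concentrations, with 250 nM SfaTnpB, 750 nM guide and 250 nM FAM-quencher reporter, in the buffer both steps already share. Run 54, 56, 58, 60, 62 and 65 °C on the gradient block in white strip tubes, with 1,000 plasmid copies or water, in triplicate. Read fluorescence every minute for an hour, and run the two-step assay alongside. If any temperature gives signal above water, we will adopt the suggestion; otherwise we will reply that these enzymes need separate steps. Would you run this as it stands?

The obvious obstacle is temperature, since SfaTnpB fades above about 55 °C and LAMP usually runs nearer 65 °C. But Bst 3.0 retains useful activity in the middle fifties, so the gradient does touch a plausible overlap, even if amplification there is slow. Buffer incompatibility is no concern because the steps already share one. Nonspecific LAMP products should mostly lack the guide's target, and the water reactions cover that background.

Touching a possible overlap is not enough for the reply we would send after a negative. To say that these enzymes need separate steps, I must have tested where both had a fair chance. Five of the six settings exceed the nuclease's limit, and the sixth asks it to last within a degree of that limit until product appears. Dark wells would be unsurprising even if the referee were right, and the two-step control would not expose the problem. I should treat 55 °C as a ceiling and work downward.

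Nothing supplied tells me whether LAMP remains adequate much lower. It has been found experimentally with this enzyme pair that amplification too slight to see on a gel can give strong reporter signal, and that the combined reaction does best around 46 to 48 °C once inhibitory primers and polymerase are diluted. That has been established for few targets, so I would bracket it.

I would replace the gradient with 42 to 54 °C in two-degree steps, keeping the mix, the triplicates of 1,000 copies and water, and the hour of fluorescence readings. Before accepting a negative, I would repeat the cooler settings with half the primers and about 30% less polymerase. Any reproducible signal above water means we adopt the suggestion.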